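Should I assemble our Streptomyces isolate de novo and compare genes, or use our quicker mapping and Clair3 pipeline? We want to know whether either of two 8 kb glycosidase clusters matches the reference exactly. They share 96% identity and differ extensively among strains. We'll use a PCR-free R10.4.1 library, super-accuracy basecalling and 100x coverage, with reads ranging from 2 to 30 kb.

High GC makes people fear amplification bias, which your PCR-free library avoids.

The choice turns on having two variable targets that resemble each other. Sorting observations against fixed examples works poorly when the real objects have moved away from them, because each bin collects some of its neighbour's contents. Mapping could thus blend your clusters, weakening true alleles until Clair3 omits them. Coverage could look perfect while you declared a changed cluster identical.

Assemble, since the absence of calls cannot certify a long repeat with dense variation. Count the reads that tie each assembled cluster to unique sequence, ideally on both sides, and check their allele fractions. They should be nearly uniform, and persistent mixtures would suggest extra copies or a mixed culture. For a mapping cross-check, use Medaka, which may catch what most callers miss here, though that is sparsely documented. Base your answer on each cluster's own consensus aligned to the reference.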